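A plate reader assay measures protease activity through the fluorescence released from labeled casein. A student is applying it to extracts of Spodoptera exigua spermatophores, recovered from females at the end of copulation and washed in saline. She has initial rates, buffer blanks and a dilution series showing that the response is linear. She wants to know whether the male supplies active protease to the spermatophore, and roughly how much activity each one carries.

Remove the female five minutes into copulation and assay the spermatophore that the male completes by himself. The reason follows from the signal's sources.

After blank subtraction, a dissected specimen gives R = M + F + I, where M is male activity, F is female activity surviving the wash, and I is any activation or inhibition between them. One rate cannot determine three unknowns. A virgin female extract cannot supply F, because the amount carried over is unknown.

Since the male finishes without her, external formation should shrink F and I, leaving R ≈ M. Expect that M may exceed zero, as cleavage in external spermatophores points to male proteases, though that evidence covers only one protein.

Therefore, time virgin pairs in the dark period, part them gently, and house each male cleanly. Establish completion in pilot pairs by comparing bulb, neck and filling with natural specimens. Snap-freeze intact, finished spermatophores promptly. Extract each in an equal volume, omitting inhibitors because activity is the measurement. Purity is inferred, so also assay natural spermatophores and both sexes' virgin tracts.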